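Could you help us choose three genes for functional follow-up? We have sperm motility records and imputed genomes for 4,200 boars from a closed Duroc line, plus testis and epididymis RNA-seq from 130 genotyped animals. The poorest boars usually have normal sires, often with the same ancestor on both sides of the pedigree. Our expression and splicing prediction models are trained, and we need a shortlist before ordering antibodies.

Build the shortlist by feeding recessive GWAS statistics into S-PrediXcan and colocalization wherever they give stronger peaks, and keep your dosage-trained models. Your pedigrees hint at recessive inheritance. An allele can shift splicing with each copy yet reduce motility only in homozygotes, so both analyses can track one haplotype. Additive coding retains only about a third of the chi-square signal for a recessive allele at 20% frequency, which could cost you your best target.

Run mixed models with a genomic relationship matrix, coding genotypes 0/1/2, 1/0/0 and 0/0/1. Require minor allele and tested homozygote frequencies above 0.5%. Keep each variant's better recessive result, reverse the sign for 1/0/0, and pass these on unthresholded. Retain additive statistics where they fit better.

Shortlist genes that pass Bonferroni correction, separately for expression and splicing, and reach PP.H4 above 0.8 in coloc.abf. Before ordering, confirm that conditioning on the best colocalized variant removes the peak. Gene P values are approximate and their calibration is untested, so also check for inflation away from peaks.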